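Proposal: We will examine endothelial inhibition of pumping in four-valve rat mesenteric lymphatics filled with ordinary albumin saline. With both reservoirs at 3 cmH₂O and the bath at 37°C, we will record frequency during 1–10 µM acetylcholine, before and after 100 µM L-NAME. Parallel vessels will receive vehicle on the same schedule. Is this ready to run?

Review: Rundown would be most readers' concern, but the vehicle series accounts for it.

I paused over using a routine stimulus on a possibly unresponsive preparation, since an input below threshold makes a capacity seem absent. A viral dose that labels hippocampal neurons, for instance, can leave cerebellar ones dark, probably because they need more. Lymphatics this long rarely respond to gradients up to 4 cmH₂O, probably through insufficient shear, unless given 1 mM luminal L-arginine, which in turn often defeats L-NAME.

That difficulty requires shear to be the stimulus. Your reservoirs are level, and the drug reaches the endothelium regardless of resistance to flow. Long segments slow with acetylcholine in ordinary saline, so proceed as written. Equilibrate for 45–60 minutes, expect frequency to fall by about 30%, and allow 20–30 minutes in L-NAME before repeating.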